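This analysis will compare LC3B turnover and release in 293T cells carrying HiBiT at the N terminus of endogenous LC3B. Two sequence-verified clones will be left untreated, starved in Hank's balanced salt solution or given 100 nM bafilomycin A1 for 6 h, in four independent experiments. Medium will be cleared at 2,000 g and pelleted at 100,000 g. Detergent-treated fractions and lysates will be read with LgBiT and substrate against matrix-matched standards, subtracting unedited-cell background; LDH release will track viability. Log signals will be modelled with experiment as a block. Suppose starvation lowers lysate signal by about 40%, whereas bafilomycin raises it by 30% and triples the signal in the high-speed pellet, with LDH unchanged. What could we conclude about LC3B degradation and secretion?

I first wonder whether tagged LC3B behaves like the native protein. ATG4 cleavage and lipidation occur at the C terminus, so an N-terminal tag survives processing and leaves that site free. HiBiT is only eleven residues long, and LC3B still reaches autophagosomes and lysosomes carrying the much larger GFP at the same end. Endogenous expression also avoids overexpression aggregates. The tag would have to reroute much of the protein to mislead me, and a fall with starvation alongside a rise with bafilomycin argues against that.

Next I consider whether the 40% fall is all degradation. Hank's solution also suppresses translation, and luminescence reports total LC3B, so reduced synthesis could contribute. The 30% gain under bafilomycin suggests appreciable basal turnover over six hours, enough for this to affect the size of the estimate. Starvation is nevertheless a strong autophagy stimulus, so I expect lysosomal consumption to account for most of the loss. Starvation plus bafilomycin would measure that share.

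Could the pellet signal come from dying cells? A little debris can matter when basal release is low, but LDH is unchanged, the first spin removes cells and large fragments, and leaked soluble LC3B should mostly stay in the supernatant. Damage is therefore an unlikely explanation for a tripling. Nor is the larger cellular pool sufficient, since 3/1.3 still gives about 2.3-fold more pelletable signal relative to final cell content.

I would conclude that LC3B undergoes basal lysosomal turnover, that starvation depletes it in keeping with increased autophagy, and that bafilomycin blocks degradation while increasing release in sedimentable material, probably extracellular vesicles and associated particles. I would report the 40% as net loss, use the calibrated amounts to calculate the fraction released, and test protease protection with and without detergent before claiming that the LC3B is inside vesicles.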